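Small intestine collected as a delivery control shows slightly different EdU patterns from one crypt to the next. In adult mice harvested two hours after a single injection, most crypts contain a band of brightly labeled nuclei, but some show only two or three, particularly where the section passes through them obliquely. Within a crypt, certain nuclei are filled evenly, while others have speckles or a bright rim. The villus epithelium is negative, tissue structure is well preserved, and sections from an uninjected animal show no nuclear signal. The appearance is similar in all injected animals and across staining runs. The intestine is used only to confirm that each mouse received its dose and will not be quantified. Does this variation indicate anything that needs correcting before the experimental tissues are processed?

No, nothing needs correcting. This is how small intestine should look two hours after a single EdU injection.

- The number of labeled nuclei varies with the plane of section. A lengthwise cut shows the whole proliferative band, whereas an oblique one may catch only two or three of its cells.
- The nuclear patterns reflect different stages of S phase. Fairly even labeling is typical of early replication, while a bright rim or coarse speckles mark heterochromatin copied in mid to late S phase.
- The villus epithelium is negative because labeled cells have not yet had time to migrate out of the crypts.

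Your blank uninjected control and the consistency across animals and runs support specific labeling and reliable delivery, so go ahead with the experimental tissues using the same protocol. Score each mouse simply as positive or negative from a few well-oriented crypts, and keep a piece of intestine in every staining run so that it also checks the click reaction. When imaging, set the exposure on positive nuclei in the experimental tissue, since their brightness may differ from that of the crypts.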